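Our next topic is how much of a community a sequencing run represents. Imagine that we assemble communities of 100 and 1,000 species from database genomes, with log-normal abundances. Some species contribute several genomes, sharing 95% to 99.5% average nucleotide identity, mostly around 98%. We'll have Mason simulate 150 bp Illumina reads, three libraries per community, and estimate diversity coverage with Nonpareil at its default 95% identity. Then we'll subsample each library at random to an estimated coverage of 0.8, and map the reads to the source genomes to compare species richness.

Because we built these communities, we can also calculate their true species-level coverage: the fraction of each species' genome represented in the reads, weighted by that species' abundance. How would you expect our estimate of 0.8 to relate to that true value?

We would expect the true value to be close to 0.8. Nonpareil infers coverage from how often reads match other reads, and abundant species supply more reads, so its estimate is weighted by abundance much as our calculation is.

We might wonder, though, about the species with several genomes. If reads from different strains failed to match, Nonpareil would treat them as separate diversity, and our estimate would fall below the true species-level coverage. For that to matter, strains would commonly have to differ by about 5% or more. At 98% identity, we expect roughly two mismatches in a 100 bp overlap, where five are allowed, and simulated sequencing errors add less than one more. Most overlapping reads from sister strains will therefore match. Pairs near 95% and strain-specific genes will lose some matches, but these involve a minority of the reads, which can still match others from their own strain.

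Any resulting underestimate should be small, so we can treat our subsamples as having roughly 80% species-level coverage in both communities.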